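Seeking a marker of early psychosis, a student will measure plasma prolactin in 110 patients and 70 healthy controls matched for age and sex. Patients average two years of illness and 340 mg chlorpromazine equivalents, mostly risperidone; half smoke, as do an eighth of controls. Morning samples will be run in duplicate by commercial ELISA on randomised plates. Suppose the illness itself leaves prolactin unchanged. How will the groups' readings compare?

Let's set the illness effect to zero and see what else separates our groups. Pituitary prolactin secretion is held down by dopamine acting on D2 receptors, and most of our patients take risperidone, which blocks those receptors. The pituitary lies outside the blood-brain barrier, and risperidone and its active metabolite, paliperidone, are among the strongest prolactin-raising antipsychotics. Our 340 mg chlorpromazine equivalents correspond to roughly 3 to 6 mg of risperidone daily, depending on the conversion, which is ample. The elevation commonly persists during long-term treatment.

Could smoking change that picture? We have half the patients smoking against an eighth of the controls, and habitual smoking can modestly lower prolactin. To cancel the drug, though, it would have to reverse a severalfold rise while affecting only half the patients. That is implausible, and smoking does little to risperidone clearance. Waking time and venepuncture stress can also move a morning reading, but their average difference between groups should be much smaller than the drug effect.

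Matching for age and sex does nothing about medication. Duplicates and randomised plates will simply help us measure the drug's effect accurately.

So we should expect the patients to read clearly higher, even though the illness contributes nothing. As rough estimates, controls might average 8 to 15 ng/ml and patients 30 to 70 ng/ml, with many above the reference range and women highest. Anyone taking aripiprazole, or not taking their medication, may read normal or low. We cannot call that difference a marker of psychosis, and adjusting for dose will not reliably rescue it, because treatment and diagnosis almost completely coincide. To test the illness itself, the student needs antipsychotic-naive patients sampled before treatment, after rest and at a standard interval from waking, with smoking balanced between groups.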